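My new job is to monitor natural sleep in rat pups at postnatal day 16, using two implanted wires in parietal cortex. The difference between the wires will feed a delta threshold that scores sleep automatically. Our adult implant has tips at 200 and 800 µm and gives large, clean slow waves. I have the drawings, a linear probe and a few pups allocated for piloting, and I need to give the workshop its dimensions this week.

A differential pair works best when its tips see opposite signs, so I need to know where delta reverses at this age. In hindlimb S1 under urethane, adults reverse near 400 µm and are most negative in layer V. Pups of 14–16 days reverse gradually at roughly 750–900 µm, around layers IV–V, and are most negative in layer VI. Their layer thickness is nearly adult, but middle-layer synaptic drive is still weak. Our 800 µm tip could sit in the dead zone, and a miniature implant would leave both tips positive.

My provisional depths are therefore 200 and about 1,500 µm. However, the evidence is thin and does not cover natural sleep or other areas, so I must check.

I will record the pilot pups asleep, with the probe spanning the cortex and a reference in the neck. For each depth below the pia, I will average the squared 0.5–3 Hz voltage, locate the minimum and confirm a sign change across it. The workshop will get depths well clear of the median reversal and its spread. I will also reset the scoring threshold, since pup signals should be weaker.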